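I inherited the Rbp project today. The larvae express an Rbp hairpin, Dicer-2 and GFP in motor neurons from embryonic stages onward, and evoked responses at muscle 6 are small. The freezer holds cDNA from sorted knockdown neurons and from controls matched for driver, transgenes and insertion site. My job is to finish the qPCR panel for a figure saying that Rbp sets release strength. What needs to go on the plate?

Rbp primers will tell me that the hairpin works, but the figure claims more than that. What else could shrink these responses? Losing Unc-13 certainly could, and chronic Rbp RNAi can halve its mRNA and remove nearly as much protein as an unc-13 hairpin would. A clean off-target search would give me no warning.

So unc-13 gets the same priority as Rbp, followed by cac and Rim. I'll add GFP and Dicer-2 to compare transgene expression, with αTub84B and EF1α as references. For each gene I'll calculate E^(control Ct − knockdown Ct), where E is amplification per cycle, then divide by the geometric mean of the references' values.

I need enough independent sorts to resolve a 30–50% drop, since a wide interval won't let me call anything preserved. I'll follow up decreases by staining within Brp-marked active zones, ideally beside unc-13 RNAi larvae.

If Unc-13 is down, my legend must describe a combined perturbation. I still won't know how much of the defect it explains until I restore it and record again.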